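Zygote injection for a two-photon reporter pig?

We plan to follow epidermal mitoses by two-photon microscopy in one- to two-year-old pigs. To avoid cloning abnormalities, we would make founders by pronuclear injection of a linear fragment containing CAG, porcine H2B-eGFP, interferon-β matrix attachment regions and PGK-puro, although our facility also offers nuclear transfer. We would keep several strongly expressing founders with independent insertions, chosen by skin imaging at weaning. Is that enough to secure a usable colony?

What stands out is that all your founders would carry the same strongly expressed construct. Pigs with that cassette can look fine as piglets and then develop hind limb lameness, tremor and ataxia at three to five months, badly enough to need euthanasia. The disease is inherited and comes from the construct, so neither avoiding cloning nor collecting different insertion sites removes the problem. Your weaning screen would finish before it appears.

Too much fusion protein may injure neurons, but the attachment regions and selection cassette haven't been ruled out. Use the design that lowers expression and omits both:

1. Build a circular donor that puts IRES-H2B-eGFP in the ACTB 3′ untranslated region, using 1 kb homology arms. Preserve the stop codon and native polyadenylation signal. Leave out CAG, the attachment regions and PGK-puro, and make sure the donor lacks the guide target.
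2. Nucleofect 5 × 10^5 fetal fibroblasts with 500 ng of Cas9/guide plasmid and 500 ng of donor.
3. Sort fluorescent cells at 96 hours, and seed 100 per 100 mm dish to obtain separate colonies.
4. Check each candidate by PCR for both junctions and a remaining wild-type allele.
5. Send verified heterozygous cells for nuclear transfer, then confirm uniform nuclear labeling in the piglets.
6. Follow the founders into adulthood, watching gait and tremor, before enlarging the colony. No early screen can exclude a late disorder.

This produces fertile pigs with labeled nuclei across tissues and none of that disease through at least two years. Cultured cells give roughly half the CAG signal, enough for live chromosome imaging, though you should check your working depth on founder skin. Safety with two tagged alleles isn't established, so mate carriers to wild-type animals.

Cancel the injections and book nuclear transfer with the heterozygous knock-in cells.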